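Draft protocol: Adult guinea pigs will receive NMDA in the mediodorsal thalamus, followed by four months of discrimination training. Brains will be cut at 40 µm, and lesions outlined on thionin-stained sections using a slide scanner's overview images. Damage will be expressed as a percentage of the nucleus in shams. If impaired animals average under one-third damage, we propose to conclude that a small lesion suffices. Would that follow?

Comments: The claim rests on absolute size, read coarsely from a stain that colours both the lost population and its replacements. Where other cells move into a damaged region, some of it can pass for intact. Thionin, like cresyl violet, stains glia, so I suspect underestimation. You might attribute to a small lesion the effects of losing most of the nucleus.

In rat thalamus, low-power cresyl violet outlines can contain half the NeuN lesion, and less after months, probably because gliosis recedes. Results vary among labs, and your species and stain need their own check.

1. Reserve every fourth section for NeuN, confirming staining in shams.
2. Outline the neuron-free zone, including gliosis, and multiply summed area by 0.16 mm.
3. Compare with thionin, using an undamaged structure to exclude unequal shrinkage.
4. If you add one-hour 7 T scans, calibrate them only as a success screen, since in rats they overstate volume about fivefold.
5. Base the percentage on NeuN, comparing spared volume with shams if tissue has collapsed.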